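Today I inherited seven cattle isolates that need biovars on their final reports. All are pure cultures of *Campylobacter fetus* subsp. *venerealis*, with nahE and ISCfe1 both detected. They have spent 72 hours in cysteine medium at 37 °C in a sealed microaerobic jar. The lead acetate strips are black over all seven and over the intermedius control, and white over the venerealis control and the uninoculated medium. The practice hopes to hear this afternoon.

Is there any reason to hold these? Three days is too short when a strip is still white, because about a fifth of intermedius isolates have not produced detectable H₂S by then. Such an isolate would need another reading at five days, followed by L-cysteine transporter PCR if it stayed negative.

All seven of mine have already blackened their strips, though. Blackening at 72 hours counts as intermedius, and two more days could not change that call. There is no negative field isolate here that might be a slow producer.

I can also trust the positives. The uninoculated medium and the venerealis control stayed white, and the cultures are pure, so nothing suggests contamination. Subspecies *fetus* would usually darken the paper too, but the two PCR markers have settled the subspecies.

I will report all seven this afternoon as *C. fetus* subsp. *venerealis* biovar intermedius, stating that H₂S was detected by lead acetate strip over cysteine medium at 72 hours. They need no further incubation or testing.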